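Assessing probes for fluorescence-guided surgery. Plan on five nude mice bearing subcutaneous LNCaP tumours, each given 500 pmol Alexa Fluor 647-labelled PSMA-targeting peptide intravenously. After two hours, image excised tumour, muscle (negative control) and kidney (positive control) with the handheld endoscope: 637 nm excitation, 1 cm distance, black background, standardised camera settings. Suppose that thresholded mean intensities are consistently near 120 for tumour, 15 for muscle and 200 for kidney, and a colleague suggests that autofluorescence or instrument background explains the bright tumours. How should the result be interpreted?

Let's work out what the colleague's explanation would require. Camera offset and leaked excitation light should be broadly similar across tissues imaged at the same distance and settings. Muscle reads 15, and that includes instrument background, its own autofluorescence and any retained probe. So shared background can account for about 15 at most, leaving 105 units of tumour signal to explain.

Could the tumour simply be more autofluorescent? We would need it to be about eight times as bright as muscle, consistently across five mice. At 637 nm we barely excite the main native fluorophores, such as NADH, flavins and collagen. Chlorophyll products from chow do fluoresce here, but mainly in gut and to some extent skin, and we are imaging excised tumours. Porphyrins in necrotic or haemorrhagic patches might add a little, but are very unlikely to supply a hundred units. An uninjected tumour would measure that contribution directly, though our reading hardly depends on it.

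We can also ask whether thresholding manufactured the contrast. Averaging only bright pixels can shift the exact ratio, but a common threshold tends to raise the dimmer tissue's mean, so it is unlikely to create this gap. Meanwhile, kidney at 200 fits renal PSMA expression and peptide clearance.

We should interpret the bright tumours as real probe accumulation, readily detected by the endoscope, with about 8:1 tumour-to-muscle contrast ex vivo at two hours. Background is not a credible main explanation. Showing how much of that uptake depends on PSMA binding would be a separate step, using blocking or a PSMA-negative tumour.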